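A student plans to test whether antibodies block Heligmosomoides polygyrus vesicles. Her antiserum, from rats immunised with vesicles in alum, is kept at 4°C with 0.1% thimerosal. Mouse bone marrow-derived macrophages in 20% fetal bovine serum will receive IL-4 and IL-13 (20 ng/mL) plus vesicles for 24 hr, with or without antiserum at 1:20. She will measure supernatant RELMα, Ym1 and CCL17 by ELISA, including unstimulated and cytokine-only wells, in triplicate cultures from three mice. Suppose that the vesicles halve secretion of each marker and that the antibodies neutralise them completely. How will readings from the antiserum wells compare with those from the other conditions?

Imagine that the unstimulated wells are low, the cytokine-only wells are high and vesicles halve each marker, yet the antiserum appears to give no rescue. All the controls would look right, because none contains antiserum. The explanation would have to lie in something added with the antibodies.

One candidate is rat serum itself, whose complement, immune complexes and other proteins could shift macrophage activation. At 5%, against a background of 20% fetal bovine serum, this could plausibly distort the size of a rescue, but it is unlikely to abolish the response to ample IL-4 and IL-13.

The preservative is a much larger problem. Diluting 0.1% thimerosal 1:20 leaves 0.005%, which is 50 μg/mL or about 120 μM. This organomercurial attacks cellular thiols and typically kills cultured mammalian cells at roughly low micromolar concentrations over a day. Serum albumin will bind some, but the serum supplies only some tens of micromolar free thiol as a rough estimate, and bound mercury can exchange onto cellular proteins. Protection would have to be nearly complete to save the experiment, which is very unlikely. The macrophages should be poisoned early, before much induced RELMα, Ym1 or CCL17 has been secreted.

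The antiserum wells will therefore most likely read well below both the cytokine-only and the vesicle-treated wells, near or below unstimulated levels, despite complete neutralisation. Dying cells might release a little stored Ym1, but would not reproduce the expected doubling back to cytokine-only values. The student should use preservative-free antiserum, or purify the IgG and exchange its buffer thoroughly, since simple dialysis may leave protein-bound mercury. She should also include identically processed control IgG from alum-only rats, antibody with cytokines but no vesicles, and a viability measurement. Under those conditions, complete neutralisation should restore all three markers to about the cytokine-only level.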